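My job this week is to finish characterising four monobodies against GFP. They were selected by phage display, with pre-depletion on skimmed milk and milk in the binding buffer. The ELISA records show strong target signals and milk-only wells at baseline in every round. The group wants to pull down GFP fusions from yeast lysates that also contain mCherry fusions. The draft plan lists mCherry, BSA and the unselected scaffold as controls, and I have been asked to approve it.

I should approve the plan as written, with mCherry as the main comparison. I would add a purified milk protein if it were related to the target, as α-lactalbumin is to lysozyme, because depletion can leave clones that recognise both. Here the target is GFP. Going through the caseins, α-lactalbumin, β-lactoglobulin, albumin, lactoferrin and immunoglobulins, I find no relative by sequence or fold. The quiet milk-only wells are consistent with that.

The relative that matters is in our samples, since mCherry shares GFP's fold and will be present in every pull-down. I will titrate each monobody against both fluorescent proteins, starting with a twofold series from about 0.08 to 10 µM and moving lower if it saturates. With orientation and fitting model matched, Kd(mCherry)/Kd(GFP) gives the selectivity. If mCherry produces no response, I will report no detectable binding up to 10 µM.

BSA at the highest concentration will cover general stickiness, and the unselected scaffold will show whether any binding predates selection. Nothing further needs ordering, so I can book the instrument.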